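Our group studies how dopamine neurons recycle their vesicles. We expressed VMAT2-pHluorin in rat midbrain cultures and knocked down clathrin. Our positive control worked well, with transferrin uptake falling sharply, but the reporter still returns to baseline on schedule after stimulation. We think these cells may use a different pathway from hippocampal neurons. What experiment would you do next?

I would compare the cell types at equal residual clathrin. Hippocampal retrieval also looks healthy with a quarter left, when transferrin uptake has mostly gone, yet it collapses around an eighth, even at physiological temperature. Your control therefore cannot show that the knockdown went far enough.

Follow both cultures daily from roughly 70% depletion to 90% or beyond. Express background-corrected staining as a fraction of untransfected neighbors, and plot uptake and retrieval rate against it. Evidence across labs is inconsistent, and dopamine neurons may have another threshold, so check their curve before proposing a separate pathway.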